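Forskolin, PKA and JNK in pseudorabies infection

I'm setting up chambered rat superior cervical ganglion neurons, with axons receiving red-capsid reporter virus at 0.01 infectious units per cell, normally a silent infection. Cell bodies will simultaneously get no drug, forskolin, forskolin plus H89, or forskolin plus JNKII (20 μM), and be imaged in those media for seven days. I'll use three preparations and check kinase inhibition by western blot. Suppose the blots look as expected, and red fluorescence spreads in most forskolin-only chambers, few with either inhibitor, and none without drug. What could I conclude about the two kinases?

If I imagine this conclusion proving wrong despite good blots, I first look at what lies between kinase inhibition and red fluorescence. Neurons must survive, replicate virus and pass it on, so a week of drug exposure could darken a chamber without affecting silencing. However, the damage would have to be severe. Productive pseudorabies infection cycles in well under a day, and seven days leaves room for even considerably slowed spread to show. JNK inhibition tends to protect sympathetic neurons from death, and wholesale deterioration with either drug should be evident during imaging. I think this explanation is unlikely if the cultures look healthy and H89 is used at a conventional dose.

The blots also cannot show what else the drugs inhibit. H89 and JNKII both affect other kinases, but an unrelated target would have to account for most of the suppression. Forskolin raises cAMP and so independently points towards PKA. The JNK assignment rests on one compound and is somewhat weaker, although it fits JNK's established role in neuronal herpesvirus reactivation.

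I would conclude that forskolin-driven escape into productive infection most likely requires both PKA and JNK activity. That would not establish that PKA acts upstream of JNK, or that either kinase reactivates an already silenced genome, since drugs and virus arrive together. To place the requirement specifically at escape, I would confirm that a normally productive inoculum still spreads in sister chambers exposed to the same drugs, and I expect that it would.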